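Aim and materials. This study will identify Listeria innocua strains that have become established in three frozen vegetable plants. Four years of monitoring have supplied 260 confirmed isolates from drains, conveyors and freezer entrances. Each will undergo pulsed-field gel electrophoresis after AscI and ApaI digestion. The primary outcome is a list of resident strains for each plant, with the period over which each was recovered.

The natural first move is to filter for isolates with both profiles. We will not, because ApaI can fail throughout an L. innocua clone, and the filter could remove a plant's principal resident.

Eligibility will require only an acceptable AscI pattern. Indistinguishable patterns will be grouped after Dice/UPGMA clustering at 1.5% position tolerance. Unsuccessful ApaI digests will be repeated once from fresh plugs. A repeat failure will be scored "ApaI non-typeable" provided that a known ApaI-digestible control cuts and the same plug digests with AscI. That score, kept distinct from "not tested", will join the AscI pattern to define the pulsotype, and the isolate will remain in all analyses.

Persistence will mean recovery within one plant over six months or longer, although reintroduction cannot be excluded. Calls based on one enzyme will be labelled and checked by sequencing representatives from different plants and dates.

As the frequency of failure is poorly established, we will report ours by AscI type and run. Any type persistent by AscI alone but absent from our final list will be investigated.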